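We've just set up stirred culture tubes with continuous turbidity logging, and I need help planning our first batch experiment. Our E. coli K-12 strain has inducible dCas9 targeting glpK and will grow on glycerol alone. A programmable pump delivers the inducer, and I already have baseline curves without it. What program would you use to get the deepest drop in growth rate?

Trigger the pump from the growth curve. Have it fire once log turbidity begins a steady linear climb, with the background-subtracted signal still under an eighth of your baseline plateau. That reserves about three doublings for existing glycerol kinase to dwindle.

Pumping at time zero sounds stronger, yet the growth rate can bottom out nearly twice as high, possibly because poorly silenced cells get ahead during lag.

The evidence comes from a different organism and gene, so dose companion tubes at time zero and compare minimum sliding-window growth rates before glycerol runs low.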